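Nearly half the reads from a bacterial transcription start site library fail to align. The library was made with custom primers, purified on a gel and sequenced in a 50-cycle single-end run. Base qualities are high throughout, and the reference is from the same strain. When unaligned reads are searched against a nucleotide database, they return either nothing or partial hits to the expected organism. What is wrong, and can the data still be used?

The reads most likely contain non-genomic sequence that prevents end-to-end alignment, and much of the data should be recoverable. Partial hits to the right organism suggest real inserts joined to something artificial, while reads without hits probably have little or no insert.

The causes worth checking, in order, are these:

1. Short inserts let the read run into the 3′ adapter. They can be abundant even when the gel cut should have excluded them. Matches start at the beginning of the read and end at varying positions. Trim with cutadapt using the actual custom adapter sequence, which default settings may miss, and keep reads of at least 14 to 16 nt, raising that minimum if shuffled reads often align too.
2. Primer or adapter dimers came through the gel. These appear as a few very abundant sequences that match the oligos. They cannot be rescued, but discarding them only costs depth.
3. The design adds bases at the 5′ end, such as a barcode, UMI or template-switching bases. Matches then begin at a nearly constant offset. Remove those bases, saving any UMI first.

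To distinguish them, align 100,000 failed reads with Bowtie 2 in very sensitive local mode, and examine which end is clipped and what the clipped sequence is. Compare that, and the commonest reads still unaligned, with the primers in both orientations.

If adapter trimming is unreliable, remove any 5′ additions and align only the first 20 to 25 bases, which is usually enough for unique placement in a bacterial genome. Shorten the failures from the 3′ end one base at a time until they match exactly or reach your minimum. Use end-to-end alignment for the final counts, because 5′ soft clipping can shift the apparent start. Check that known start sites fall on the expected nucleotide and that replicates agree. Avoid simply using the half that already aligns, since it may underrepresent sites that produce short RNAs. Count full-length reads, short inserts followed by adapter and other rescued reads separately, since pooling could overstate productive transcription at those sites.

Remake the library only if too few reads survive. In that case, cut the gel at least 25 to 30 bp above the empty adapter product, running a no-insert control a few lanes away to locate it, and still check the new reads for adapter.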